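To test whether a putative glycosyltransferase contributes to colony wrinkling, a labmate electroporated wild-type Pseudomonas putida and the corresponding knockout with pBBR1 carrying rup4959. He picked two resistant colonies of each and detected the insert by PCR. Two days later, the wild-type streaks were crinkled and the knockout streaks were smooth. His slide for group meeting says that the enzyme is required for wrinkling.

Rebuild both strains by triparental mating before presenting that claim. According to one laboratory's qualitative observation, these plasmids can rearrange when electroporated but arrive intact by conjugation. His PCR could be positive even with the cyclase disabled.

He should inspect at least 50 exconjugants of each after 48 hours at 30°C, since two picks can hide a second morphology. He should also digest plasmid from the smooth clones beside the original, cure those clones, reintroduce it by mating, and inspect 50 again. Restored wrinkles implicate the old plasmid. Lasting smoothness justifies a complementation test.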